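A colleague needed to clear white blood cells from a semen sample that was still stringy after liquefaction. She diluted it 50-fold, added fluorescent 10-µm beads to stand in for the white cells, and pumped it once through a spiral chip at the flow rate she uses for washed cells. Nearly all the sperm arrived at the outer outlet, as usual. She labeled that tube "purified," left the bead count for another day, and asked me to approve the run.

Run the outer fraction through again, aiming for four passes in total and discarding the inner output each time. With viscous, unwashed semen, most leukocyte-sized beads can initially exit with the sperm despite 50-fold dilution. Sperm focus normally throughout, so her recovery proves nothing about purity. The first one or two passes mainly condition the fluid, and later ones purify it. The suspected cause, still unconfirmed, is gel that displaces beads until it is broken up or discarded. Approve the run once imaging shows beads back at the inner wall and per-pass counts reach her target.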